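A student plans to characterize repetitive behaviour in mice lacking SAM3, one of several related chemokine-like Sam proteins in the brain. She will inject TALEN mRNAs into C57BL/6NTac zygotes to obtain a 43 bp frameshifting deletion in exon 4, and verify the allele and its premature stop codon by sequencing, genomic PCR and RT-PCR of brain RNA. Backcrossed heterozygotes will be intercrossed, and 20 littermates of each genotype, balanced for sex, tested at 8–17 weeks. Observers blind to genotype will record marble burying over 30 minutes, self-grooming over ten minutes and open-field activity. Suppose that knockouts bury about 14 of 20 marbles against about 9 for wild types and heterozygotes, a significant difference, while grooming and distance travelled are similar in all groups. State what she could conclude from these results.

The allele comes first. A 43 bp deletion shifts the reading frame, and sequencing with brain RT-PCR would confirm that the transcript carries the lesion, making loss of function a reasonable interpretation. Backcrossing removes most unlinked TALEN damage, and littermates share background and rearing.

Related Sam genes could be upregulated in animals lacking SAM3 throughout development. Such compensation would most plausibly shrink a phenotype, yet five extra marbles are buried despite any buffering. To mislead about the gene's normal role, the compensatory response would have to cause the burying itself. Nothing here suggests that, and the behaviour would still be a consequence of losing Sam3. Compensation therefore mainly limits what can be read into the unchanged measures.

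General hyperactivity could also cover marbles incidentally, but an increase of more than half should then be accompanied by greater distance travelled, and it is not.

She could conclude that constitutive loss of SAM3 increases marble burying, a measure of repetitive digging, without detectably changing self-grooming or locomotion. One intact copy appears sufficient for normal burying. The result supports a role in restraining this particular behaviour, while leaving open whether SAM3 acts during development or in adulthood and whether anxiety contributes.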